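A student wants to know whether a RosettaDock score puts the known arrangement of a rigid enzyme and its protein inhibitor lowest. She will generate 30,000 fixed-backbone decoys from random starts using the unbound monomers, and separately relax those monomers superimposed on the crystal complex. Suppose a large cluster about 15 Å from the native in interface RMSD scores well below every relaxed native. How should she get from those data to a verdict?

She should go straight to checking whether that cluster still wins with bound backbones and equal refinement effort. The reason follows from what a search measures.

Let D be the true lowest energy among non-native poses, and let d be the lowest that her search finds. A search sees only some of the poses, so D ≤ d. Let N be the energy of the relaxed native.

When N < d, the order of N and D is unknown. This is the troublesome case in fixed-backbone RosettaDock on fairly rigid complexes. The native is handed its funnel, while random starts can leave deeper rivals almost unsampled. An apparent pass therefore calls for a stronger search, such as ReplicaDock.

Her cluster, however, gives d < N. Combining the inequalities gives D ≤ d < N. Further searching for competitors can only lower d or leave it unchanged, so it cannot restore the native to first place. Her ordinary decoys have done their job.

What remains open is whether N is fairly measured. Unbound backbones may fit poorly in the native arrangement, and a native given fewer refinements has fewer chances to reach a low energy. Either could raise N without the score being at fault. That leads to four steps.

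First, she overlays the decoys and relaxed natives, plotting interface energy against interface RMSD, and confirms that the cluster forms a populated funnel. Second, she superimposes the bound monomers on both the native arrangement and the competing poses. Third, she refines both groups with identical settings and equal numbers of runs. Fourth, she compares the bottoms of the two funnels again.

If the gap disappears, she reports this comparison as inconclusive. If the non-native funnel remains clearly deeper, she fails the score on this target, with no further global search.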